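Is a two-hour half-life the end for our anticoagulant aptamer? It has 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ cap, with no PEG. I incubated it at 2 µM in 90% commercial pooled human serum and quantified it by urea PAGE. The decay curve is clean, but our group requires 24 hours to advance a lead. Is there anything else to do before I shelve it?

Holding one pool's result against a fixed requirement is common practice, but it grades the serum as much as the aptamer. The same modified oligonucleotide can survive a day in one human serum and largely vanish within hours in another. Even an approved drug's oligonucleotide could miss your requirement.

Buy pegaptanib's capped oligonucleotide without PEG, plus three or more independent sera that were never heat-inactivated. Test it next to your lead in each serum and your existing pool, keeping 2 µM, 90% serum and 37 °C throughout. Take points at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit exp(−kt), convert with 0.693/k, and compare the two half-lives within each serum.

Keep your lead if it equals or beats pegaptanib in the most aggressive serum, covers the anticoagulation period you need in ordinary ones, and retains binding. Rework it if it consistently loses. This is practical guidance with little formal validation. Also, pegaptanib is injected into the eye, so winning does not establish suitability for systemic dosing.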